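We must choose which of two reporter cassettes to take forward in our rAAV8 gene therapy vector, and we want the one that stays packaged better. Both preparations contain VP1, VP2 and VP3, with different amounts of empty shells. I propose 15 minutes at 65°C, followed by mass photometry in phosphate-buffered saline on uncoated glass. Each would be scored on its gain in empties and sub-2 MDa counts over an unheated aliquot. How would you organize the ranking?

Both parts of that score could select the wrong cassette. A preparation with existing empties appears to gain more whenever its full capsids clump or fall apart. Also, unheated full rAAV8 under your conditions gives diffuse low-mass counts despite showing no fragments by ultracentrifugation. Heat suppresses these, so subtraction can conceal real DNA release.

Start by making the preparations comparable. Either purify both and independently verify that they are free of empties, or measure full and empty counts relative to pBR322 plasmid on glass coated with the aminosilane APTES. From replicates of a full-only control, take the mean apparent empty fraction plus three standard deviations as your detection limit.

Next, display negative masses, the events in which particles leave the surface. With equal capsid windows at both signs, work out leaving events as a share of all events in each condition. For full rAAV8 like yours on bare glass, heat lowers this from about 40% to at most about 5%. Those figures are not established for APTES, so measure your own there.

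Run a matched buffer blank, and investigate the buffer or instrument if it reproduces the spread. Give no score to mirrored counts that require capsids and follow departures, since no blank can correct them.

Then mix 17 μL of each sample with 2.0 μL 10× DNase I buffer and 1.0 μL Benzonase. Prepare a twin with water instead of enzyme, and hold both at 37°C for 30 minutes. Enzyme-dependent loss of a 0.7–1 MDa peak identifies DNA. Count capsids in both tubes, as digestion exposes further empties. Leave resistant signals unidentified unless sedimentation velocity ultracentrifugation (20,000 rpm, 20°C, 230 and 260 nm) confirms smaller species.

Advance the cassette that retains more full capsids and generates fewer new empties per starting full capsid.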